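**Handout: What did the mutant lose?**

If a drug stops working on a kinase mutated to prevent pairing, must its effect require pairs? In BRAF, the interface mutation R509H also weakens binding of certain inhibitors, probably through linked shape changes. Less drug may simply be bound. An alteration with two consequences inflates the importance of whichever one we had in mind.

**Exercise**

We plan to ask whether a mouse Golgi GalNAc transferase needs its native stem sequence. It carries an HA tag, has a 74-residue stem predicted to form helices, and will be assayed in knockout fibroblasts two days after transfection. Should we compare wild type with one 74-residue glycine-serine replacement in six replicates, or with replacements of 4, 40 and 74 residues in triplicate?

**Solution**

This alteration also has two consequences. Sequence, like pairing, is under test, while geometry, like drug binding, is assumed to survive. Yet each residue spans about 1.5 Å in a helix and up to 3.5 Å in a flexible chain. A deficit from the single replacement could therefore be misread as a need for the sequence. Drug binding can be measured directly, but stem geometry in cells is easier to vary than to measure.

Choose the second design. The matched count leaves length uncontrolled, and linkers can err in either direction. On limited evidence, one about half as long can retain activity that the matched one loses. Measure cellular product and abundance-normalized activity for all three, and let the best decide. If 40 residues rescues fully, activity doesn't require the native sequence here, however badly 74 performs.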